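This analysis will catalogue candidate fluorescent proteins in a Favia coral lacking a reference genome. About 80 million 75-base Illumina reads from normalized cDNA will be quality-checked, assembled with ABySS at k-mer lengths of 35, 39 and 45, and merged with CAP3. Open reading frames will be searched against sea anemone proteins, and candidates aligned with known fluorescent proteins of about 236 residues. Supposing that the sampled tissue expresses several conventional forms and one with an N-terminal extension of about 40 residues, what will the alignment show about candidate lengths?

The extension corresponds to about 120 bases, which is longer than any single read, so its attachment to the fluorescent protein sequence will depend on the assembly. Because coral fluorescent proteins form a family of similar genes, a false join could in principle lose the extension or attach it to the wrong relative. For this to alter the length pattern, coverage would have to be thin at the junction, or the relatives would have to be nearly identical there over long stretches. The run supplies roughly 6 billion bases, normalization evens out transcript abundance, and a 75-base read comfortably spans the junction. The three k-mer lengths also offer a balance between recovering weak transcripts and separating related ones. Very similar variants may merge, but merging sequences of equal length leaves that length unchanged. The anemone search only needs to recognize the conserved barrel, since the whole open reading frame goes into the alignment.

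We therefore expect most complete candidates to lie close to the reference length, at roughly 220–240 residues, with one standing out at roughly 275. All should align across the barrel, including the chromophore tripeptide ending in tyrosine and glycine. The longer candidate will show an overhang of about 40 residues at its N terminus, opposite gaps in the other sequences. Contigs that stop partway through the domain will be scored as partial. The catalogue should thus contain several conventional candidates and one extended form.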